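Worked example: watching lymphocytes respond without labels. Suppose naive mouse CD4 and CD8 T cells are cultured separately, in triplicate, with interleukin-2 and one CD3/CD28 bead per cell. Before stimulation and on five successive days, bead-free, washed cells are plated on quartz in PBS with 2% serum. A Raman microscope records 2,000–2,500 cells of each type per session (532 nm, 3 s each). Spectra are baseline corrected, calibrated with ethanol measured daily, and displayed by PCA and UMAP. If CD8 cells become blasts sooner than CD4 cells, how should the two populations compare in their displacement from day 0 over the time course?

A naive T cell is mostly nucleus. As it becomes a blast, it gains cytoplasm, protein, RNA and mitochondria, so its spectrum shifts away from DNA bands towards protein and lipid, with cytochrome c resonantly enhanced at 532 nm. That is a substantial change, and an artefact would have to rival it.

Since culture age and measurement day coincide, drift could draw a trajectory of its own. Daily ethanol calibration corrects the wavenumber axis, though not every change in focus or background. However, both cell types share each session, so residual drift should move them similarly. It is unlikely to manufacture a CD8 lead.

The beads also hold on to the cells they stimulate, so removing them can discard early responders. To erase the lead, this would have to remove most of the excess CD8 blasts while sparing CD4 blasts. Thorough pipetting before the magnet releases most cells, and I would expect at most some early blunting.

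The remaining steps look smaller. Washing removes most phenol red, while quartz and dilute serum add a shared background. A short stay in PBS will not undo blast growth, and although the laser can bleach cytochromes, a single three-second exposure at ordinary power should leave bulk composition intact. Interleukin-2 may favour CD8 growth, but that is part of the response being measured.

So the CD8 population should move away from its own day 0 position sooner and be further displaced at early to intermediate times, roughly days 1 to 3. CD4 cells should follow in a broadly similar direction, narrowing the gap as they become blasts. Late displacement may plateau or fall as dividing cells shrink. Measure this in a common PCA space or in the spectra themselves, because UMAP distances are not quantitative.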